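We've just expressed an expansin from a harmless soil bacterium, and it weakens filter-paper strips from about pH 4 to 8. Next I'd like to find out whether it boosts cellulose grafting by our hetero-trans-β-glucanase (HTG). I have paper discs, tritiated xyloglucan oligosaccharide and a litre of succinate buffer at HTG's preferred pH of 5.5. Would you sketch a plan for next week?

Start by making three more buffers, at pH 4.5, 6.0 and 6.8. Your strip tests show where the expansin acts on paper, but they cannot tell you where HTG benefits. The expansin EXLX1 is also broadly active, yet its assistance can fade out at 5.5 while showing on both sides, especially the acidic one. Little is known beyond that pairing, so yours needs the full range.

First, check the pH of enlarged mock reactions containing both protein storage buffers. Follow incorporation for up to 24 hours at 22°C, and settle on an HTG dose and stopping time that give linear kinetics in all four buffers.

Next, run each pH in triplicate with and without 0.4 µg expansin per 20 mg of discs. Strip off noncovalent label, count, and deduct inactivated-HTG blanks. Plot both the added rate and the fold stimulation against pH, as fold values alone overstate gains where HTG is sluggish.

Finish at a responsive pH. Look for dose dependence, no product from expansin alone, persistence in excess albumin and loss of stimulation on soluble mixed-linkage glucan.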